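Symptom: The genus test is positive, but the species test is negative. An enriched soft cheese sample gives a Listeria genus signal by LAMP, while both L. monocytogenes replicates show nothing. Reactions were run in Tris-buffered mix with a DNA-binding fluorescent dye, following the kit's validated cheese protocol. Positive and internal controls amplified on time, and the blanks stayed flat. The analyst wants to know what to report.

This pattern calls for extra work when LAMP is read with a pH indicator. In that format, a weak reaction may produce DNA without acidifying the mix enough to change its colour. One primer set can be affected in food extract while the rest of the panel works, so weak or unvalidated targets need a second readout.

Here the dye detects DNA directly in a buffered mix. The signal does not depend on a fall in pH, so that failure cannot explain the flat curves. The protocol also covers this food, and the controls show a valid run.

Read the result as the kit instructs. Report Listeria species as detected and L. monocytogenes as not detected in the portion tested. Another member of the genus, such as L. innocua, commonly gives this combination. Record the control results and follow the site's normal procedure for a genus finding. There is no reason to open the tubes for a gel, extend the incubation or set up a new spiking series.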